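When choosing breeders among marmosets that may carry a lentiviral EGFP transgene, it is natural to run sperm flow cytometry and favour the male with the most positive sperm. But a non-carrier with a transgenic littermate can have about a third of his sperm in the EGFP gate while his sperm DNA is PCR-negative. This happens even after gating out dead cells, doublets, round cells and debris. A founder with under a tenth of his sperm positive can still sire transgenic offspring. In carriers and non-carriers alike, sperm can shift in brightness as one population, so the percentage reflects how far that peak crosses the gate and does not count transgenic sperm.

Littermate-derived immune cells in the epididymis or semen may deposit EGFP on the sperm, but this isn't proven, and autofluorescence that varies between males or ejaculates could also explain the signal. How often the false signal occurs isn't established. Don't assume that singletons, other reporters or other species are free of it.

Establish carriage by PCR on sperm DNA, which separates carriers, including weakly fluorescent founders, from a fluorescent non-carrier. Include a host-gene control, wild-type DNA and diluted carrier DNA to show what the assay can detect. If you also run flow cytometry, use the same ejaculate and set the gate against two or three wild-type males with no transgenic littermate.

Do not confirm a positive with blood or untreated skin. Marmoset littermates exchange blood stem cells before birth, and non-carriers with a transgenic littermate routinely test PCR-positive in both tissues. The skin signal comes from a removable admixture of the littermate's cells, which are probably blood-derived. Culture skin fibroblasts, freeze and thaw them, reculture for at least 5 days, and then run transgene PCR with a beta-actin control. Among offspring of founders and wild-type partners, expect this to remove about a third of the positive calls. One workable check on depletion is that treated cultures from females with male littermates lack the Y-linked gene SRY.

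Blood and untreated skin remain useful for a first PCR screen of offspring, since their negative results hold after depletion. Lack of skin fluorescence does not exclude carriage: with the human ubiquitin C promoter, expect about nine in ten carrier offspring to have non-fluorescent fibroblasts.

Treat a male with fluorescent but PCR-negative sperm as a probable non-carrier, although rare transmission from germ cells below the detection limit isn't excluded. Do not rank males or predict transmission by sperm fluorescence. Breed from a male whose sperm DNA and depleted fibroblasts are both PCR-positive.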